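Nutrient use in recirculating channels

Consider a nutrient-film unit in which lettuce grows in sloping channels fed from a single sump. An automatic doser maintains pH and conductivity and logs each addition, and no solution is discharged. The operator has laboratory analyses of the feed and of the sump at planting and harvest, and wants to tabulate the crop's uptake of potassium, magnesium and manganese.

Determine the manganese entry from the harvested plants. Divide them into roots, mature leaves and young leaves, then dry, weigh and analyze each portion.

Uptake (mg) = sum of [dry mass (kg) × tissue concentration (mg/kg)].

Subtracting what remains in the sump from what was supplied usually serves for potassium and magnesium, whose budgets close within about a tenth. Manganese is less predictable. The crop may contain all of the depleted amount or less than half, even when the metal is chelated, pH is controlled and the other nutrients balance. Roots must not be presumed to contain the remainder.

Nutrient-film units can show full recovery, but why systems differ is untested, so each needs its own check over several crops.

Recovery = (uptake + final concentration × final volume) / total input.

Input comprises the analyzed starting solution, refills and pH-control additions. Where manganese alone falls below 90%, record the deficit as unaccounted for. Where tissue data are lacking, tabulate depletion as an upper limit, with no correction factor.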